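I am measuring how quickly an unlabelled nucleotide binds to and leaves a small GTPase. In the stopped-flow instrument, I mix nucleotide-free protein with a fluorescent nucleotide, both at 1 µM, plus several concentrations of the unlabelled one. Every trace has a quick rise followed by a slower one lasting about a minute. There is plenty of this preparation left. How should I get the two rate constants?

First record protein and probe with no competitor, in the same buffer, for as long as your longest trace. Fit this to one-step binding by numerical integration. Equimolar binding has a hyperbolic tail anyway, so look for a rise beyond that tail.

An extra rise suggests that some protein converts slowly from a state that cannot bind. In nucleotide-free KRas this can be roughly a quarter. The state is inferred from fitting, so test each preparation. Assigning its signal to competitor release should inflate the on-rate and, if conversion is slower than replacement, depress the off-rate.

Next, model competent protein R binding probe M and competitor C reversibly. If the control showed the extra rise, add N ⇌ R, with forward rate ka and reverse rate kb. Start a fraction ka/(ka + kb) as R and the rest as non-binding N.

Fix the probe's off-rate at its known value, near 10⁻⁴ s⁻¹ for mantdGDP on Ras. Fit everything together to signal = offset + scale × [RM], accepting only constants that also reproduce the control.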